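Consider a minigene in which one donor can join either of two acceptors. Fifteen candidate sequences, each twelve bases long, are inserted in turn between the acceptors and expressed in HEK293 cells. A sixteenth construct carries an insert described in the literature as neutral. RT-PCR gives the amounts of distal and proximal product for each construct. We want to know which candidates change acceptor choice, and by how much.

Take the baseline from several unrelated controls, each screened for intronic as well as exonic motifs. The reason follows from what is measured.

Define distal use as D = distal / (distal + proximal). For insert i, write D(i) = B + a(i) + e, where B is the value for an inert insert, a(i) is the sequence's effect and e is measurement noise. Subtracting control c gives, on average,

D(i) − D(c) = a(i) − a(c).

Replication shrinks the noise but leaves a(c) in every estimate. A difference of zero therefore shows only equal activity.

Should a(c) be zero? Twelve bases contain 21 windows of five to seven bases, before counting junctions, and there are hundreds of intronic motifs to match. Excluding exonic motifs leaves that risk open. Intronic elements in this position usually suppress the intron-proximal site, making a(c) positive. Equally strong suppressors then score zero, and inert inserts appear to enhance the proximal site.

Averaging k unrelated controls reduces their sequence-specific scatter by about the square root of k, but does not remove a shared lean toward suppression. Screening reduces that lean, but misses unrecognized elements. Both are therefore needed.

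1. Screen controls and junctions against exonic enhancers, exonic silencers and complete families of conserved intronic motifs. Lacking a catalog, take five- to seven-base words from the 400 intronic bases flanking each side of internal exons in mammalian alignments. Flag those unusually conserved for their length (chi-squared, Bonferroni-corrected p below 0.001).
2. Measure D for six to nine twelve-base controls in triplicate transfections.
3. Openly reclassify those with both a motif and its predicted shift. Display unexplained outliers.
4. Estimate B as the mean of the remainder. Compare candidates by t test at p below 0.01, judging effect sizes against the scatter between controls.
5. Check which calls survive comparison with the most suppressive retained control.

Since a(c) depends on position, flanks and cell type, it must be measured in this reporter. Likewise, a(i) does not establish a role in the native gene.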